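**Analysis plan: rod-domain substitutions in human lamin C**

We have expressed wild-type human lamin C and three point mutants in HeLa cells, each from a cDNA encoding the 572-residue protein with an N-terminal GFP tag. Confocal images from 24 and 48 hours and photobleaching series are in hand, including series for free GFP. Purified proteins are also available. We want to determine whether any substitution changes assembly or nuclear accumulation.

**Design.** In farnesylated lamins, membrane anchoring can preserve both rim localization and slow recovery despite an assembly defect, which calls for parallel constructs with farnesylation blocked. Lamin C has no CaaX motif and is never farnesylated. We will therefore compare the existing mutants directly with wild type.

**Step 1: Select cells.** We will subtract background and apply one range of total fluorescence to all constructs, so that expression differences are not mistaken for effects of a mutation. Construct identities will be hidden during scoring.

**Step 2: Score localization.** About 200 cells per construct will be scored at each time point. A cell will count as nuclear or cytoplasmic when at least 75% of its signal lies in that compartment, and otherwise as mixed. The time points will remain separate because nuclear accumulation takes time.

**Step 3: Quantify recovery.** Curves will be corrected for fading during acquisition and grouped by rim, nucleoplasm and cytoplasm. We will calculate the mobile fraction as (plateau − postbleach)/(prebleach − postbleach). Where recovery is measurable, the diffusion coefficient will be estimated as w²/(4t), with w the circular bleach radius and t the half-time. Comparisons will stay within compartments, with free GFP as the mobility reference.

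**Step 4: Check assembly independently.** Purified protein will be incubated at 0.1 mg/ml in physiological buffer for an hour and centrifuged at 12,000 g for 20 minutes. Soluble fractions will be compared with those of wild type and a known nonpolymerizing mutant. A pellet alone will not be taken as proof of filaments.

**Step 5: Interpret.** Increased mobility together with increased solubility will support an assembly defect. Cytoplasmic accumulation will be reported as consistent with impaired import or retention. A mutant matching wild type throughout will be reported as having no detectable effect, with the usual qualification that endogenous lamins may support it in cells.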